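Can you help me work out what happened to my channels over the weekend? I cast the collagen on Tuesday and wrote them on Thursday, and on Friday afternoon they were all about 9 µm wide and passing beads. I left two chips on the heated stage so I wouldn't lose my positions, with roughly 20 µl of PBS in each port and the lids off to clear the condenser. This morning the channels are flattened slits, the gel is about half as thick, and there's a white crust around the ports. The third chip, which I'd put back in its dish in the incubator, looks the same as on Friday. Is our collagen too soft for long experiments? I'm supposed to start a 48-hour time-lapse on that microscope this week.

Your two chips almost certainly dried out, and nothing here suggests the collagen is too soft. With the lids off on a heated stage, 20 µl can evaporate within hours. The gel then lost water and flattened the channels, leaving PBS salts as the white crust. Your incubator chip shows that the same collagen holds its channels for longer than your planned experiment.

I'd retire the dried chips, since collapsed collagen rarely recovers its structure. Keep the recipe and set up the time-lapse like this:

1. Fill the ports fully and to equal heights, adding reservoirs if you can so that each holds 100 to 200 µl or more.
2. Keep the chip covered. If the lid won't clear the condenser, use a coverslip or a clear film sold to limit evaporation while passing gas. For fluorescence alone, you can usually raise or swing away the condenser and keep the lid on.
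3. Use a humidified stage-top chamber if available, or a covered dish with wet tissue around the chip. A heated lid prevents condensation.
4. If cells are going in, use medium with 5% CO₂, and humidify the gas, because dry gas speeds evaporation. Without CO₂, use a medium designed for air that your cells tolerate.
5. Rehearse overnight with a spare chip, comparing port levels, gel thickness and channel width before and after. Weighing it is a useful extra check, as 1 mg lost is 1 µl. Aim for less than about 5% liquid loss projected over 48 hours, since rising salt harms cells well before the gel collapses.

If it still loses too much, layer embryo-grade mineral oil over the ports, testing it with your chip material first. During the real run, allow an hour for the temperature to settle and check levels morning and evening.

To keep your positions in future, save them relative to two landmarks on the chip, so it can wait in the incubator until you're ready.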